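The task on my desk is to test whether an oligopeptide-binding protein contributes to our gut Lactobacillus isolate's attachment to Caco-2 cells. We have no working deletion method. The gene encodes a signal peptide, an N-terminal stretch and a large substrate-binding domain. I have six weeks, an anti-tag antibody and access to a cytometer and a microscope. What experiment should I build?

Without a mutant, I'll need a soluble competitor, and I must decide how much of the molecule to include. Every extra region is a chance to bind something else. If that something is the partner I'm trying to exclude, my competitor becomes an adaptor.

In this kind of protein, the N-terminal region can support reattachment to lactobacilli while the substrate-binding domain holds the host cell. Cloning the lot could give me upwards of ten times the normal adhesion, with any competition buried underneath. I could then report no role for a protein that has one.

I'll therefore make two tagged constructs, the full-length mature protein and the domain alone. Each goes through the cytometer on Caco-2 cells and on intact bacteria, with antibody-only controls. The domain qualifies only if it binds the cells and leaves the bacteria at background. Even faint bacterial staining means redrawing its boundaries.

Both proteins and an irrelevant control then go into parallel wells with bacteria for an hour, at 0.1–10 µg/ml and higher if saturation requires it. I'll divide bacteria per cell by the control value. A ratio below one for the domain, beside a ratio above one for the full-length protein, would support a role in attachment that bridging had obscured.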